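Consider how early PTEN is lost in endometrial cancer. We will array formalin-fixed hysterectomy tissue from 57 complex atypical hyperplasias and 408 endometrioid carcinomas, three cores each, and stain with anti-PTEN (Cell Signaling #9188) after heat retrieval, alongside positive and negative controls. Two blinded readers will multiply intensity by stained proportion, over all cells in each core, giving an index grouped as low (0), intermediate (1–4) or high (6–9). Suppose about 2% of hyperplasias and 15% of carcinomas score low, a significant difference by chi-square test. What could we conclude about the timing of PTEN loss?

Picture a gland cell that loses PTEN early in hyperplasia. It divides into a patch of negative glands, still surrounded by PTEN-positive stroma, vessels, immune cells and often normal glands. At fixation, it and its neighbours are preserved together. It correctly stays unstained, but your readers score all cells in the core, so its neighbours lift the index above zero. Even a completely negative epithelium can land in the intermediate group.

Its descendants in a carcinoma crowd out the stroma and may fill most of a core. With exactly the same PTEN status, they are now much more likely to score zero. This bias could plausibly produce your whole 2% versus 15% gap, since hyperplasia retains intervening stroma and a little staining is enough to escape the low category.

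Slow fixation could also cost a cell its PTEN staining, but that would blank its neighbours too. Such cores may be among your zeros, and external controls would not reveal them.

You therefore couldn't conclude that PTEN is lost late, during progression to carcinoma. Early loss is fully compatible with these numbers. Rescore only lesional epithelium, require positive stroma as an internal control, and record discrete negative gland clusters, ideally on whole sections. I would expect substantial loss already in the hyperplasias.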